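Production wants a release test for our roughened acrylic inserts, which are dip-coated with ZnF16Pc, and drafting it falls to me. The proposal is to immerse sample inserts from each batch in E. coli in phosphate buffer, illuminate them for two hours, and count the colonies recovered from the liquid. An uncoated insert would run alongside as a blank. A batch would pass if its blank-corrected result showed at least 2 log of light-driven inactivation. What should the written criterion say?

The blank worries me. Uncoated rough acrylic loses about half the suspended E. coli in two hours, with or without light, whereas ZnF16Pc-coated acrylic loses very few in the dark. The coating probably stops cells sticking to the polymer. Subtracting the blank would charge every batch about 0.3 log for a loss it largely lacks, so one truly delivering 2.2 log would score 1.9 and be scrapped.

Each batch needs its own coated inserts kept dark. I will specify coated and uncoated inserts, each lit and dark, in triplicate for the full two hours, with the liquid plated at the start and finish. Each reduction is log10(start/finish), and the two dark reductions go side by side on the certificate.

The release value is coated lit minus coated dark. If the lit blank loses more than the dark blank, I deduct that excess too, as it belongs to the lamp.

I will set the pass mark at 2 log on that value and record the blank's dark loss without subtracting it.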